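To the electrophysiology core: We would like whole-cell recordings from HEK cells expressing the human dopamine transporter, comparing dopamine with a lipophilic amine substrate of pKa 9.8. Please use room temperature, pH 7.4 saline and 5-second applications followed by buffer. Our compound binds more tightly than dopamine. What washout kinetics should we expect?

Your protocol times the departure of something that can also hide inside the cell. Molecules stored there escape during a wash and bind again, prolonging the response. Your amine could enter as its neutral base, so we suspect you would see a long tail and wrongly credit it to tight binding. This can happen with the serotonin transporter, although labs disagree, and yours needs its own test.

We suggest first confirming that dopamine currents tolerate pH 5.5 and that cocaine blocks them quickly enough. If so, we would collect all the data at that pH, where neutral base is about 80-fold scarcer. Since some amine can still enter, we would also switch from five to ten times Km directly into saturating cocaine, within 100 ms, for both substrates. If rebinding explains the tail, the gap from dopamine should close, perhaps completely. Only a gap that survives the blocker would support slower release or cycling.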